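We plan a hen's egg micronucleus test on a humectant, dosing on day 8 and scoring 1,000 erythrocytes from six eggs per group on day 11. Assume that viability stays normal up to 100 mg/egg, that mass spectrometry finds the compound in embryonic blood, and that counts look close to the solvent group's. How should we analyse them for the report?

Best answer: The usual worry is that the compound never got in, but your blood analysis would settle that.

A flat response also raises the question of what limited the dose. When lethality keeps exposure low, activity can go unseen, which is why day-8 negatives with strong toxicity below 1 mg/egg are retested on day 9. Your embryos would be tolerating the test's full ceiling, so analyse as usual.

Transform each count x to √x + √(x+1), then average. The solvent mean must not exceed its historical mean plus two standard deviations, and the positive control must reach its own historical mean minus two. If no treated mean exceeds the historical solvent mean plus four standard deviations, and the one-sided umbrella Williams test is not significant at 0.05, report a negative.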